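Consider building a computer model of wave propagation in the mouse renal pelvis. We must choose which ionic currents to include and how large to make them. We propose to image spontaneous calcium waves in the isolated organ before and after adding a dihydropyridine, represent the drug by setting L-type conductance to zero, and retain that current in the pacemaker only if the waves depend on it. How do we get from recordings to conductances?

Begin by refusing to equate "drug added" with "L-type conductance zero". A recording reflects every current, each multiplied by the fraction the drug leaves unblocked, and waves don't reveal those fractions. Here, 1 µM isradipine erases detectable waves, and could be blocking T-type current too, while 1 µM nicardipine largely spares frequency and propagation. Your substitution would make one current both essential and dispensable.

Therefore obtain baseline-normalised curves from 1 nM to 10 µM for both drugs, TTA-A2 and vehicle in separate preparations. Where the dihydropyridines disagree, label the data by drug, assign no channel, and retain both candidate currents.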